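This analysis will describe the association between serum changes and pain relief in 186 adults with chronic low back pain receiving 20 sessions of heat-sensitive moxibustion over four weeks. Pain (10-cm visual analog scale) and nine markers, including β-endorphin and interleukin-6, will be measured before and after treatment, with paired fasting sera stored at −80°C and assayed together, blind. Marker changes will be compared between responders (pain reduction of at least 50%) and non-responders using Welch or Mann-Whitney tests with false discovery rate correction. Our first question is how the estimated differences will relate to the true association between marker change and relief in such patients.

If I imagine these estimates proving wrong despite blinded, paired assays, I first look at the responder label, which no laboratory control checks. Patients with 49% and 51% relief are practically identical, yet fall into different groups. Could the result be peculiar to that cutoff? Moving it to 30% or 60% would reclassify some patients, but a reasonably smooth association would keep its direction. Erasing or reversing it would take a distinctly non-monotonic relationship, a tiny group or a marginal finding to begin with. With 186 patients and a conventional threshold fixed beforehand, I mainly expect lost information: an even split of a normally distributed outcome retains roughly 80% of the correlation.

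Further back, I reach the blood tube. β-endorphin can degrade during clotting, which assaying everything together would not reveal. However, manufacturing an association would require handling to track pain relief, and nothing suggests that. With prompt, consistent processing, I would expect at most a weaker signal for that marker. Likewise, noise in pain scores will misclassify some patients and pull the group means modestly together.

I therefore expect the differences to reflect the true associations in direction, within sampling error, as coarse and somewhat conservative summaries. With fairly balanced groups, the 95% intervals will be roughly ±0.3 standard deviations, so moderate associations should show while weak ones may not survive correction. I would proceed, report all nine estimates with a supporting analysis of continuous pain change, and read them as changes accompanying relief, as intended.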